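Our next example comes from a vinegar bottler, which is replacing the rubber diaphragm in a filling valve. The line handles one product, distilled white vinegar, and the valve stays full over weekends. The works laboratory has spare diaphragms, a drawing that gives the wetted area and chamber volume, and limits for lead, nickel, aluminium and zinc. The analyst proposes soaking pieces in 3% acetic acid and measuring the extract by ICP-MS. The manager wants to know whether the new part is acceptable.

Before approving any soak, ask what the part will touch. When rubber meets dairy products or alcoholic drinks, acid can badly understate lead or nickel release. In those cases you also run 50% ethanol and judge each element on the larger figure. But this valve sees only distilled vinegar, an acidic, aqueous food. The proposed liquid represents that service, so the analyst should go ahead.

Here is how the work goes. Cut replicate pieces and calculate their areas, edges included. Weigh them, and put them in separate polypropylene tubes with 2 mL of 3% acetic acid for every square centimetre. Set up tubes of acid alone beside them, and treat those identically throughout. They reveal contamination and give you your quantification limits.

A weekend is longer than a day, so the exposure is ten days at 40 °C. Blot and weigh the pieces after the first day and again at the end. If they gain a lot and then lose it, suspect that the rubber is degrading, perhaps because filler is dissolving. You still have to measure the metals if they hardly swell.

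Now recover the liquid, spike it with an internal standard such as ruthenium, and dilute it tenfold in 3.5% nitric acid. Measure the four elements by ICP-MS, using the standard to correct for dilution errors.

We have a drawing, so we can estimate concentrations in the valve. Multiply each measurement by the valve's ratio of area to volume, and divide by the test ratio, which is half a square centimetre per millilitre. Compare each element with its limit, rerun close calls, and confirm any costly failure in the vinegar itself.

If all four are below their limits, report that the diaphragm passes for those metals in acidic, aqueous food. That answers the manager's question.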